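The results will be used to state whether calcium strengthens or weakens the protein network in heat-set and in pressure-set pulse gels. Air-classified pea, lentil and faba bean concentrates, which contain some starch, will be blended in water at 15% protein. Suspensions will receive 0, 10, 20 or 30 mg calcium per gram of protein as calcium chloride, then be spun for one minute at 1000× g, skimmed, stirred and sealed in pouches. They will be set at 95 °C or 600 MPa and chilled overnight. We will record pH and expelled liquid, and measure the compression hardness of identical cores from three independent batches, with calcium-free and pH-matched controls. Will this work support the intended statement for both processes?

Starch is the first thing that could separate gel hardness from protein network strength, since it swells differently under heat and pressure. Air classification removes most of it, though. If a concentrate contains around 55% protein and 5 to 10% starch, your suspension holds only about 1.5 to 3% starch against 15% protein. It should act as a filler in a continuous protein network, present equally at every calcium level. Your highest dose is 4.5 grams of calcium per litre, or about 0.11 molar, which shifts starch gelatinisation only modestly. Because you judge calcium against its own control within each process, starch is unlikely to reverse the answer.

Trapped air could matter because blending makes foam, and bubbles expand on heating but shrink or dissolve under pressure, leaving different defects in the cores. Your spin would clear them from a liquid, but will every suspension still be liquid? Calcium goes in first, and at 15% protein it could link the particles into a weak gel that holds small bubbles. The treated samples would then carry more air than their controls. Heating would enlarge those bubbles into voids where a core can crack, while pressure would shrink them. Calcium could thus appear to weaken only the heat-set network, in every batch.

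Whether air survives this particular spin cannot be calculated from your description. A small amount of experimental evidence suggests that it can, although how much softening it causes is less certain. Cutting a few gels open would reveal it.

I would not make the statement from hardness alone. Run your design with two additions, measuring the small-strain storage modulus, which voids generally affect less than fracture, and photographing cross-sections of every treatment. If hardness falls while the modulus holds and voids grow, suspect defects. I am fairly confident that the heat-set conclusion needs this distinction.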